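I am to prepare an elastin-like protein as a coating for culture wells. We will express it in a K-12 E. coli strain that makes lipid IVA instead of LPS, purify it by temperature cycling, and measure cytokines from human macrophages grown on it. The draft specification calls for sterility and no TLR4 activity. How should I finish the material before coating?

The specification certifies a broad property, immunological quiet, by one narrow response. Whenever a signal needs something extra, activity lacking that extra goes unrecorded. In nuclease-based mapping of DNA binding, a short tether can leave a binding protein with no cuts to show for it, probably because the nuclease cannot reach.

Here the extra is recognition by TLR4. Macrophages also sense other bacterial products, so I could wrongly reject the coating as inflammatory. Cobalt-purified protein from lipid IVA strains can carry such stimulants, probably lipoproteins. After temperature cycling, that is only a suspicion.

Polymyxin B resin can reduce this activity even in TLR4-negative material, so I will pilot 200 µl per milligram for 8 hours at room temperature, checking solubility and recovery. I will compare treated and untreated samples at equal concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, because sensitivity to synthetic lipopeptide alone is no guarantee. If treatment lowers the signal, the step stays, with buffer level as my target.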